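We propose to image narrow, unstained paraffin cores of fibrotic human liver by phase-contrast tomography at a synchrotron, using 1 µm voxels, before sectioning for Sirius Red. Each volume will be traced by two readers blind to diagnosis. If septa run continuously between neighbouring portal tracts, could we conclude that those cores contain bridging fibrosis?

Reader expectation is the obvious objection, but blinding deals with it.

I also considered the embedding. A medium close in density to the specimen leaves weak boundaries, probably the reason liver in wax can disappoint on laboratory scanners. Results there differ between groups, so one pilots paraffin and, if necessary, freeze-dries before scanning and histology, accepting shrinkage to about two-thirds in length.

That difficulty probably arises, at least in part, when the beam is too weak and incoherent to bring out small differences. A synchrotron supplies far more flux and coherence, and paraffin is a reasonable preparation there. Continuous portal-to-portal septa would therefore support bridging fibrosis in the sampled cores. Proceed in wax as written, checking the traced septa against the Sirius Red sections already planned.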